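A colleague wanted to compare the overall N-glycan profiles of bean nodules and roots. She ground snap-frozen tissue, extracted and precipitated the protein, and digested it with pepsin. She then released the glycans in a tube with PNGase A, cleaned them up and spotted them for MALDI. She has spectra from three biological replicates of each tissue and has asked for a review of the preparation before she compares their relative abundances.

Released glycans can be detected only if their proteins survive preparation and the enzyme can reach them. That is the concern when imaging unfixed plant sections, where glycoproteins may wash off the slide or remain inaccessible after drying. Formalin fixation and paraffin embedding are the default for such imaging, although findings are inconsistent across labs and anyone attempting it should test a section first.

Here, the glycans were released in a tube from extracted protein. Precipitation collected the glycoproteins, and pepsin produced the accessible glycopeptides that PNGase A prefers. Frozen, unfixed tissue was therefore appropriate, and crosslinking would only have made extraction harder. Her enzyme also releases the core α1,3-fucosylated glycans found in plants.

She should proceed with the usual analysis. She can assign compositions, exclude blank peaks and plain hexose oligomers, and express each glycan as a fraction of the total assigned signal. She should then judge differences between nodules and roots against the variation among replicates. Nothing in the preparation needs repeating.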